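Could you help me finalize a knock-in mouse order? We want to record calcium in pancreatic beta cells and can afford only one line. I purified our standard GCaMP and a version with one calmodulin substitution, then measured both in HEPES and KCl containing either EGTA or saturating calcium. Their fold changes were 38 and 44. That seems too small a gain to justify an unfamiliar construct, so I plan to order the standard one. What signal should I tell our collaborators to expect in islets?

Remeasure both proteins with 1 mM free Mg²⁺ before you order. Your buffers lack this ion, but cytosol contains about 0.5–1 mM. At millimolar levels it can make a calcium-free GCaMP several times brighter without altering the saturated signal, and a single substitution can strongly change that sensitivity. Your near tie could conceal a large difference in either direction.

Prepare four conditions for each protein: zero and saturating calcium, each with and without magnesium. Keep protein concentration equal, match cytosolic pH, and use a chelation calculator to set the free ions. Base your ranking on R, saturated divided by calcium-free fluorescence, with magnesium present. Then repeat at 0.5 and 2 mM to see whether the winner changes.

Also divide the calcium-free signal with magnesium by that without to get M. When only the baseline changes, R falls by this factor, so an M of 2 would turn your 38 into 19.

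For your collaborators' estimate, measure Kd, the Hill coefficient n and the response kinetics in the magnesium buffer, where apparent affinity may be weaker. Using beta-cell resting calcium c, calculate θ = cⁿ/(Kdⁿ + cⁿ), followed by maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. This adjustment cannot rescue your present numbers, as it accounts only for resting calcium. Quote the ratio between sensors with more confidence than either amplitude, because cellular responses can be half of R − 1 or lower.

Look at saturated brightness too, since extra range can come from a darker baseline in a protein that is dimmer overall.

Finally, express both constructs in beta cells in parallel and test glucose and ionomycin. Flat peaks or non-exponential decays may mean saturation is distorting the comparison. The magnesium effect is documented for only a few related sensors, and gains vary with cell type, so let this test settle the order.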